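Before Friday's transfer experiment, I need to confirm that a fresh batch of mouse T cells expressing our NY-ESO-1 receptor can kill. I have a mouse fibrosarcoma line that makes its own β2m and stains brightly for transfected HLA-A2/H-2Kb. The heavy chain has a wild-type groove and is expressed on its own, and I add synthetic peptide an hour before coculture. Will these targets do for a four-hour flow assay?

They will. Recognition can be lost when this chimera is fused to peptide and mouse β2m with Y84A or a disulfide trap. You are loading free peptide into an unaltered, untethered heavy chain, so no redesign is needed.

Pulse one aliquot with NY-ESO-1 peptide and another with an irrelevant A2 binder. Wash them, label them with different dyes and mix them equally. Add T cells at several ratios, keeping wells with untransduced cells and with no effectors. Selective loss of the NY-ESO-1 population, relative to those wells, confirms specific killing.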